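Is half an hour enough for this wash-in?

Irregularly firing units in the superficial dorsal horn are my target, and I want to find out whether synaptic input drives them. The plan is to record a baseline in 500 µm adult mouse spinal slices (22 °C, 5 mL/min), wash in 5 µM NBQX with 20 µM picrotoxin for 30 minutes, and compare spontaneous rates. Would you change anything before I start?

Your timing is fine. The application that needs much longer in these slices is 10 µM ZD7288, which can take well over an hour to shut down nearly all Ih. With that drug, reading the rate early can make a neuron look resistant while some of the current is still there, and a 90-minute exposure is the working solution. You are using NBQX and picrotoxin, and at your concentrations they act within 30 minutes in this very preparation.

Get a stable baseline and count spikes over its last five minutes. Switch to the blockers, keep the flow and temperature steady, and count again from minute 25 to minute 30. Divide the second count by the first, and treat a value of 0.2 or below as inhibition.

Expect most irregular units to be inhibited, which is the usual evidence that synaptic input drives them. Most regular units that you pick up along the way will carry on firing. Keep the half-hour wash-in and run the experiment as you have written it.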